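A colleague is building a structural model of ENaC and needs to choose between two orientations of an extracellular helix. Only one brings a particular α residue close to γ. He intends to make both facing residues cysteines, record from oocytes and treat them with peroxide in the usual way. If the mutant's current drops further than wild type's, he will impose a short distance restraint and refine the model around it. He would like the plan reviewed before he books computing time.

The restraint would rest on a comparison that cannot establish proximity. A single introduced cysteine can substantially increase peroxide inhibition of ENaC in oocytes, with no recovery in DTT. Such a loss says nothing about the distance to a second residue, and refinement would build the mistake into the helix orientation.

The main revision is to record each single mutant alongside wild type and the double. Give all four 0.045% peroxide for 3 minutes, a 1-minute wash and fresh 10 mM DTT for 2 minutes. Close with 10 µM amiloride and compare the fractions of amiloride-sensitive current remaining.

Should either single mutant show DTT-resistant loss beyond wild type, he should repeat the set in fresh oocytes with copper sulfate. For a new pair, 1 µM for 40 seconds is the starting point, followed by a wash and 1 minute of 10 mM DTT. A restraint derived from copper should allow for a metal bridge as well as a disulfide.

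He should keep both orientations in play until he has an effect that needs both cysteines, outlasts the wash and is reversed by DTT.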